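A worm geneticist would naturally assume that a fluorescent marker merely makes cells visible. Yet some markers nearly eliminate the premature skin ridges of lin-42 mutants, possibly because extra promoter copies capture a needed factor. Normal worms have no premature ridges to lose, and give no warning. A label's harmlessness in one genotype need not carry over to another.

Exercise.

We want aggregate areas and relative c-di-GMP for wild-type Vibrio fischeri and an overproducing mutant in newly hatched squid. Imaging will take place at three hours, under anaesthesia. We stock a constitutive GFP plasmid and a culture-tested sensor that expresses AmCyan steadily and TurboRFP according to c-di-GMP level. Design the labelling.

Solution. Here too, a construct must operate in two genotypes and might alter only one. The overproducer corresponds to the mutant worm, and its aggregates to the ridges. Unlike the worm marker, this sensor is designed to express more in the mutant. Limited evidence shows that it can leave such a strain in small, diffuse groups, perhaps through that extra expression, which might be enough to reverse the size ranking.

Give each strain each plasmid separately, and inoculate four groups of squid equally. Measure areas and counts in the GFP groups, retaining zeros. Compare area, number and compactness between labels, mutant first. Calculate background-subtracted red over cyan only where morphology matches. Otherwise, report that host c-di-GMP could not be measured reliably.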